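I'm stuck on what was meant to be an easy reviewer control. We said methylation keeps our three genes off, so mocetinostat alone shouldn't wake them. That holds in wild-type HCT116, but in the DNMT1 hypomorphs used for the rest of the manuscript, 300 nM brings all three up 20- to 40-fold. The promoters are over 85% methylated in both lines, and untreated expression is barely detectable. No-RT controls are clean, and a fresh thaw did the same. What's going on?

Your result is probably real: the hypomorph is a sensitised background. Its scarce, truncated DNMT1 maintains most methylation, yet class I HDAC or EZH2 inhibitors alone can wake genes without demethylating them, possibly because that protein recruits repressors such as HDAC1/2 and EZH2 poorly. So dense methylation and a silent baseline don't mean silencing is intact. The wild-type result supports your claim, but it doesn't carry over to the hypomorph.

The next possibility is a small, poorly methylated subpopulation. An 85% average leaves room for one, and 30 times almost nothing could come from very few cells. Less likely is a clonal quirk unrelated to DNMT1, which a fresh thaw wouldn't remove.

Run both lines with DMSO, mocetinostat, decitabine (100 to 500 nM, refreshed daily for 72 hours) and the combination, blotting acetyl-H3 to confirm drug action in both. Promoter ChIP should show a larger H3K27ac gain with mocetinostat in the hypomorph. Plot expression relative to a housekeeping gene, since mocetinostat may give only a sliver of the decitabine response. Bisulfite amplicon sequencing of the same samples will reveal any unmethylated molecules. If they're present, RNA FISH will distinguish rare bright cells from a broad response. To test the clone, restore full-length DNMT1 or partially knock it down in wild-type cells, though knockdown may not mimic the truncation. Rescue by catalytically dead DNMT1 would point to a scaffolding role.

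Show the reviewer both lines, and reword the claim: these genes resist HDAC inhibition in wild-type cells but become responsive in DNMT1 hypomorphs. Also check wherever the manuscript treats reactivation in hypomorphs as proof of demethylation.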